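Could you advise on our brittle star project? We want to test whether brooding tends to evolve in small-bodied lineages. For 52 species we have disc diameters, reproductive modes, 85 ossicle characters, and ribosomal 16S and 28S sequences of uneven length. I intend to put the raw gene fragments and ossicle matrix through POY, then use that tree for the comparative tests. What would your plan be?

Your tests inherit the tree's errors, so start with homology. Given raw fragments, POY can bend the alignment toward ossicle similarities and obscure contrary molecular signal, even with uniform costs.

First, use rRNA folding templates to identify dependable columns, and declare them prealigned. Next, make each ambiguous region a separate unaligned fragment, keeping unrelated helices apart. Only then add ossicles and search.

This safeguard is not widely validated, and ossicles can still sway the free regions. Repeat your brooding test on a sequence-only tree to see whether the conclusion holds.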